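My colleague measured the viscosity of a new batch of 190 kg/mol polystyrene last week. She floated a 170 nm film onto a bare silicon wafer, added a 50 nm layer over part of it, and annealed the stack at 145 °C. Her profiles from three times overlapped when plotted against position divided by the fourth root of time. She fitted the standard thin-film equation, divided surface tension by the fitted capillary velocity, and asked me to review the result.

The polymer rests directly on bare silicon, where a no-slip boundary is appropriate. Had these chains been on smooth amorphous fluoropolymer, I would have expected a slip length of 300–350 nm even in slow levelling. That plateau, whose scale is monomer size times monomers between entanglements, applies above roughly 100 kg/mol and would make such a thin film seem several times less viscous. Her sample has no such coating, and silicon is itself the usual reference surface. She should keep the slip length at zero and report the viscosity as calculated, with her usual thickness and fitting uncertainties.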